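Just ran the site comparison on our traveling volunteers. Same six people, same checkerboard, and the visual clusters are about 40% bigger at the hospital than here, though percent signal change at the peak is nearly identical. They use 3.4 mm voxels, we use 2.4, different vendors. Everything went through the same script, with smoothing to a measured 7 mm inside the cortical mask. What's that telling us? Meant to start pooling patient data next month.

Most likely the hospital data are less noisy. Their voxels have nearly three times the volume of yours, and matching smoothness doesn't guarantee matching noise. The same response then gives higher t values, so more of its fringe passes threshold.

First confirm that cluster sizes are in cubic millimeters on a common grid. Then compare unthresholded percent signal change maps and their standard errors:

- If the responses have the same width but the hospital's errors are smaller, it's sensitivity. Pool effect estimates rather than t values or cluster sizes.
- If the hospital's response is broader, suspect unequal blurring. Smoothing to a target matches the noise, so the signal can be blurred differently. Check residual smoothness with 3dFWHMx -acf, then rerun both sites with a fixed 6 mm Gaussian to see whether the gap shrinks.
- If your clusters stop at the mask edge, coverage differs. Rerun with a shared mask for each volunteer.

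I'd still plan on pooling next month, provided mean signal change agrees within independently defined regions, including those you'll study in patients. Include site in the model, allow each site its own variance, and recruit patients and controls at both. If an offset remains, ComBat is a reasonable fallback once you have a few dozen people per site, but it can't rescue diagnosis confounded with site.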